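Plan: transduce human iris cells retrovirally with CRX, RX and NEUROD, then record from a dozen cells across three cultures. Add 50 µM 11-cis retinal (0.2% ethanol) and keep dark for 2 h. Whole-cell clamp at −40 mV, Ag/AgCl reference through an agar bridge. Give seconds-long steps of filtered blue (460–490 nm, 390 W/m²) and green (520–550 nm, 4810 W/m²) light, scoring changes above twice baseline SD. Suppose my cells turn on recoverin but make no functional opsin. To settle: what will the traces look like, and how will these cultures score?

Let's start with what could turn light into current. Recoverin is a calcium sensor and absorbs no visible light, so without an opsin we need some other absorber.

Could we be heating the preparation? Our green step is about 5 mW/mm², an ordinary optogenetic intensity, and the blue is twelvefold weaker. Saline, glass and unpigmented cells absorb very little, so we expect roughly a fraction of a degree at most. That shifts a modest holding current by a few percent or less, although heavily melanised cells would deserve more caution. Silver chloride is photosensitive, but the agar bridge lets us keep the reference out of the beam, and the pipette wire sits well back from the tip.

What about the additions? Ethanol is present in light and dark alike. Retinal can photosensitise membranes, but it absorbs mainly near 380 nm, weakly in our blue band and hardly at all in the green. Its amine adducts absorb further into the blue, yet brief steps should do little, and damage would appear as accumulating leak rather than a reversible response.

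Finally, single noise samples will cross twice the baseline SD, so we should score the mean change over each step against equivalent dark windows.

We therefore expect essentially flat traces at −40 mV, with ordinary noise and drift and no repeatable deflection locked to either colour. An isolated threshold crossing should vanish on repetition. All three cultures should score as unresponsive to light, despite being recoverin-positive.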